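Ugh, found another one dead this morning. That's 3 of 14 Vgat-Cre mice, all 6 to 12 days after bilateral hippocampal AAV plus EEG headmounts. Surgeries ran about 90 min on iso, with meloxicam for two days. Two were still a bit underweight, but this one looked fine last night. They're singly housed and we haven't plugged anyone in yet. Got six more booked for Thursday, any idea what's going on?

Sorry, that's rough. My best bet is unwitnessed seizures, especially for the mouse that looked fine. Homozygous Vgat-ires-Cre mice can have reduced VGAT expression and are seizure prone, and hippocampal injury could bring that out. Even heterozygous Vgat knock-ins may seize after injection and implantation, though that needs checking by EEG in your colony. Your AAV could add to it if it suppresses interneurons or the titer is high. Next I'd suspect poor recovery in the two underweight mice, then infection or screw damage.

Get the survivors on video today and EEG as soon as possible. Check whether deaths track with zygosity, construct or virus lot. Refrigerate today's carcass and ask your vet for a same-day necropsy, looking for hemorrhage, pus and deep screws. Extended hindlimbs and a full stomach would suggest a seizure, while an empty gut and dehydration suggest poor recovery.

Meanwhile, weigh daily, provide wet mash, nesting material and partial cage warming, and give underweight mice 0.5 to 1 mL of warm saline subcutaneously. Agree on seizure treatment, endpoints and any extra analgesia with the vet.

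I'd postpone Thursday until you have the necropsy and at least a week of EEG. If they're seizing, restart with two or three heterozygotes at a three- to tenfold lower titer, recording as early as your protocol allows. Include heterozygous littermates given control virus and identical surgery, since Cre-negative controls can't separate your construct's effect from the line's susceptibility. If EEG is quiet and recovery looks responsible, shorten the surgery and extend supportive care through two weeks.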